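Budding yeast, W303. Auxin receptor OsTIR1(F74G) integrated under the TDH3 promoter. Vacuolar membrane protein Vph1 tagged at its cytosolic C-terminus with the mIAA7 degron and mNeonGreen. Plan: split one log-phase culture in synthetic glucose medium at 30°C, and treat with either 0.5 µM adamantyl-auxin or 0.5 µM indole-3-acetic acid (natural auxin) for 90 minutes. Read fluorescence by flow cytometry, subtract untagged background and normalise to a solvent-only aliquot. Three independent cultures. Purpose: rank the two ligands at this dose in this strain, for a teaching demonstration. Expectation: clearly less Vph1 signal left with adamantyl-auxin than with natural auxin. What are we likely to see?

The ranking depends first on the receptor. The F74G substitution enlarges the auxin-binding pocket, so a bulky ligand such as adamantyl-auxin fits well, while natural auxin leaves a gap and recruits the degron poorly. At 0.5 µM, adamantyl-auxin should be comfortably active, whereas natural auxin is normally used at hundreds of micromolar even with the wild-type receptor.

Could natural auxin nevertheless catch up? Synthetic medium is acidic, so this weak acid can accumulate in the cytosol, and the TDH3 promoter supplies plenty of receptor. That could produce some degradation. However, adamantyl-auxin is also a weak acid and benefits from the same conditions. A tie would require natural auxin to drive nearly maximal degradation at roughly a thousandth of its usual dose, through a receptor it fits poorly, which seems unlikely.

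The next question is whether Vph1 can respond. Its tag faces the cytosol, where the ubiquitin ligase can reach it, but a membrane protein may be cleared more slowly than a soluble one. Some could also be sorted into the vacuole, where mNeonGreen may linger and still register in the cytometer. That would raise the remaining signal, although vacuolar acidity would partly dim it and any tag destroyed by the proteasome would be lost outright. Ninety minutes also allows roughly one doubling to dilute lingering fluorescence if new Vph1 is being destroyed. These effects could limit the depth of the drop, but they give natural auxin no advantage, and you only need a ranking.

Finally, Vph1 is abundant enough to stand well above autofluorescence, which you subtract anyway. Splitting each culture and normalising to solvent accounts for starting expression and basal degradation, and three cultures should resolve a large difference.

You are therefore likely to see clearly less fluorescence with adamantyl-auxin, though not necessarily down to background, while the natural auxin sample stays much closer to the solvent control. Go ahead as planned.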